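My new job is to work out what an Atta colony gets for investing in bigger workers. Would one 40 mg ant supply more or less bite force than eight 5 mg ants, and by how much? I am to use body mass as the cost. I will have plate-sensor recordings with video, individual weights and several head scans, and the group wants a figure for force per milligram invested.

If force scales as mass to the power b, the big ant's return relative to the eight small ones is 8^(b−1). Everything therefore hangs on b, and an error of 0.05 moves my answer by about a tenth.

I can't just take b from the raw bites. Force changes with mandible angle, and in at least one species of leaf-cutter the larger workers typically grip the plates at a smaller angle. I would be pricing the apparatus along with the ants.

I'll read angles from the videos and standardise for off-axis biting, sensor leverage and contact position. Around each scanned ant I'll gather a minimum of eight workers within about 25% of her mass. The scans give fibre length L against angle, and I'll model stress as σmax·exp[−β(1−L/Lopt)²]. For Atta I'll start with σmax = 1.16 MPa and β = 5.34, both borrowed from one species' biggest workers, and fit the angle where L reaches Lopt. Dividing each bite by its modelled fraction of peak force, then refitting on log axes, gives a corrected b.

But whose optimum do I use? This is where I could fool myself. Fitting one per class can suggest that small ants peak at wider angles, when they might simply have higher stress or a broader curve. Imposing one on everybody could hide a real difference. I'll run both, plus a third model that shares the optimum and lets stress or shape vary with mass. Tighter scatter won't choose among them, so I'll compare their errors on bites they haven't seen.

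If b barely changes, or one model is plainly better and its peaks sit among the recorded angles, the group gets one figure from the simplest model that predicts best. If the matter stays unresolved, I'll put the lowest and highest b into 8^(b−1) and hand over that interval as the colony's return.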